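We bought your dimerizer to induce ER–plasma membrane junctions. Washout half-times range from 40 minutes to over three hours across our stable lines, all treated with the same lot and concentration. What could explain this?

My best bet is that your lines express different amounts of the tether. Abundant tethers build larger junctions, where released dimerizer is more likely to rebind and many links must break before the membranes separate. The ratio of the two halves matters too. With the same lot throughout, the compound itself is unlikely to explain the spread.

To check, plot half-time against each half's fluorescence and starting junction area for individual cells, using identical imaging settings. If the lines fall on one trend, sort for low, matched expression or use a weaker promoter.

Next most likely is uneven washout, since denser cultures retain more compound. Match confluence, treatment time and wash volumes, and use warm medium containing serum or BSA. If extra exchanges speed up the slow lines, carryover is contributing. Titrating each line to its lowest effective dose should also help.

If the lines carry different constructs, check whether the slow ones have longer rigid spacers. These make larger junctions that dissolve more slowly and less completely, so a shorter spacer may help.

If the lines have different parental backgrounds, drug efflux could differ as well. Suspect this when the gap persists at matched expression and density, and establish a washout time for each line.

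Which dimerizer are you using? Rapamycin and related rapalogs reverse poorly even with thorough washing, so if you need release within minutes, a light-controlled tether such as iLID is a better choice.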